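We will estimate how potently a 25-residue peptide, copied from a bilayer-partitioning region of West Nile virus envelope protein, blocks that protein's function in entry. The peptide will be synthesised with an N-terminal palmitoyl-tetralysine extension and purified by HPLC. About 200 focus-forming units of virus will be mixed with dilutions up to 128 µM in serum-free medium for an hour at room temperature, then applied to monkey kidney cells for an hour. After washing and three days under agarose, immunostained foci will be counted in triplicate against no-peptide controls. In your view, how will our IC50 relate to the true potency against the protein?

Your focus count reports loss of infectivity from any cause, so it measures potency against the envelope protein only if the peptide has no easier way to stop the virus. Here it probably does. You are taking a sequence that already enters bilayers and adding a sixteen-carbon anchor and four positive charges. That makes a cationic lipopeptide, the kind of molecule that commonly disrupts membranes at micromolar concentrations. West Nile virus depends on a lipid envelope, and you give the peptide an hour with it, without serum albumin to bind the palmitoyl chain. The protein shell offers some cover, but it is dynamic, and even tens of micromolar peptide is a vast excess over the viral lipid. To leave your estimate intact, specific inhibition would have to occur well below the membrane-damaging range, and nothing so far establishes that.

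The same mixture then sits on the cells for an hour, where it could injure membranes or mask the anionic surface sugars that assist attachment. Toxicity is quite plausible towards 128 µM. A healthy monolayer would not clear the peptide, though, because cells can repair membrane damage and virions cannot. No-peptide controls distinguish none of these effects.

I expect your IC50 to overstate potency against the protein, meaning that it will be lower than the concentration needed for specific blockade, and you could get a convincing curve with no specific blockade at all. The size of the gap needs testing. Run an identically tagged scrambled peptide, preferably retaining similar amphipathicity, alongside the palmitoyl-tetralysine tag alone, an unrelated enveloped virus and a matched cell viability assay. Also check whether treatment exposes viral RNA to RNase. Unless inhibition is sequence-specific and occurs well below the concentrations that damage virions or cells, report the value only as an IC50 for infectivity.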